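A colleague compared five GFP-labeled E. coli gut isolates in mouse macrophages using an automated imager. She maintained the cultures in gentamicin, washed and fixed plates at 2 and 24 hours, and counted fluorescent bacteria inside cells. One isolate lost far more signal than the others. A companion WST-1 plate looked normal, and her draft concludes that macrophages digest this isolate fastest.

Plate the medium from unfixed sister wells before claiming digestion. The imager sees only bacteria that stayed. Any that emerged alive were exposed to gentamicin and washed away, and WST-1 can miss the occasional dying macrophage that ejected them.

At several times, wash sister wells twice, plate the second wash as a carryover control, and supply antibiotic-free medium for about two hours. Plate the complete supernatant for S and the same well's lysate for L. Include a lysate taken just after the initial gentamicin treatment for L0. Present L/L0 together with S/(S+L) and (S+L)/L0.

Also use the imager to watch each isolate in macrophage-free assay medium. If it divides within two hours, shorten the collection, or its offspring will count as released bacteria. Absorbance readings may not register those divisions.

Consistently low release would support the draft. High release would leave the isolate's fate unresolved, even if it still ranks last with S included, because each collection captures only a slice of the day's losses.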